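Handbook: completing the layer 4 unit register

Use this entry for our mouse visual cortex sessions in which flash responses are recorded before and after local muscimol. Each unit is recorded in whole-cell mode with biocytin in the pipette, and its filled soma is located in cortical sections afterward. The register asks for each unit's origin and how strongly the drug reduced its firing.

1. Enter these units as cortical, because each has a recovered cortical soma. Origin is uncertain in extracellular recordings, where thalamic axons can also lose about 80% of their firing. Evidence for that is mixed, so check it by thalamic silencing when doing such recordings. Nothing extra is needed here.
2. Verify stable access resistance, because a deteriorating recording can mimic a drug effect.
3. Report percent suppression as 100 × (1 − rate after/rate before), using matched flash blocks so that the stimulus drive is comparable.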